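Molecules often owe part of their performance to their surroundings, so pared-down reagents can understate it.

Immune cells display peptides to T cells by gripping a nine-residue core. Trimming the stretch before that core to two residues can weaken stimulation although the core is untouched, possibly because the lost residues steady the grip.

Likewise, a small antibody can recognise the DNA-packaging proteins H2A and H2B as a pair while ignoring each alone. Testing the purified proteins one by one then eliminates the true target. Both tests keep the obvious part and discard its support.

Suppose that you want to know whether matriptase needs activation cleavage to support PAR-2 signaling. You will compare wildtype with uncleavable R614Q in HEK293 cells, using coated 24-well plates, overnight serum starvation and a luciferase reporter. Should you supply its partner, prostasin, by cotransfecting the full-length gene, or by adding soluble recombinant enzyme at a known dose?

The second option uses a protein without its usual attachment. Like the trimmed peptide, it retains the working core but loses something that may hold it in place. Unlike the lone histone, it has its partner available, so what needs restoring is the shared membrane.

Choose cotransfection. Soluble prostasin stimulates wildtype but leaves R614Q at background, falsely implying that cleavage is required. With anchored prostasin the two signal about equally, probably because of the anchorage.

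1. Transfect each well with 100 ng each of full-length active prostasin, matriptase, PAR-2 and HAI-1 inhibitor plasmids.
2. Include 50 ng of serum response element firefly reporter and 20 ng of Renilla.
3. Run inactive S238A prostasin and dead S805A matriptase as negative controls.
4. Confirm that R614Q signals before scoring other cleavage-site mutants.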